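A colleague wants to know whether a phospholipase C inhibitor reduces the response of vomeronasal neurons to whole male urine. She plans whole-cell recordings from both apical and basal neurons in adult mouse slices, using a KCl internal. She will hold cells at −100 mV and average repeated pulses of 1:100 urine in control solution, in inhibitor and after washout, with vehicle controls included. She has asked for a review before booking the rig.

The point to examine is the choice of stimulus. Urine currents are small, about 3 pA at −70 mV in adult mice missing one or both type 3 InsP3 receptor gene copies. When someone simply needs a current to block and any neuron will serve, 10 nM estradiol disulfate (E1050) is the better first try, since responsive apical cells in those mice give several hundred picoamperes.

Here, however, the response to urine is itself the subject, and she wants it from both layers. One steroid acting on a subset of apical neurons cannot tell her what happens to that response, however large its current. Urine is the correct stimulus.

Her design already treats it sensibly. Holding at −100 mV gives about five times the current available at −70 mV, and averaging reduces random noise. She should expect roughly 40% of neurons to respond, confirm a steady control, and calculate 1 − I(drug)/I(control) from each cell's averages, checking recovery as planned. The protocol is approved, and she should book the rig.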